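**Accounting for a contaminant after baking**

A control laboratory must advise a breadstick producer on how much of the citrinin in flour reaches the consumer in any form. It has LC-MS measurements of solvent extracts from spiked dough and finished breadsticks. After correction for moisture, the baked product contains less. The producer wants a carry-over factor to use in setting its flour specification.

A factor based on solvent extracts omits citrinin bound to starch. To detect that fraction, first make a reference digest. Heat 200 µg citrinin dried onto 100 mg starch at 140 °C for an hour, then treat it with aqueous heat-stable α-amylase at 95 °C for 30 minutes. Methyl glucoside is an unsuitable shortcut because it degrades citrinin while providing at most traces of conjugates.

From this digest, develop triple-quadrupole transitions for m/z 369.154, checking for the 207.102 fragment. This precursor is the glucose conjugate after loss of both water and CO₂. Monitoring the intact ester would miss nearly all the signal.

Next, digest 1 g breadstick in 4 mL acetate buffer (50 mM, pH 4.9) with 200 µL amylase under the same conditions, followed by 1 mg amyloglucosidase overnight at 55 °C. Measure citrinin, decarboxycitrinin and the conjugate against unspiked product.

Report the three separately, expecting most citrinin to survive. Conjugate amounts calibrated against citrinin are semiquantitative and probably low. Evidence is sparse and their toxicity unstudied, so the specification should not treat missing citrinin as harmless.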